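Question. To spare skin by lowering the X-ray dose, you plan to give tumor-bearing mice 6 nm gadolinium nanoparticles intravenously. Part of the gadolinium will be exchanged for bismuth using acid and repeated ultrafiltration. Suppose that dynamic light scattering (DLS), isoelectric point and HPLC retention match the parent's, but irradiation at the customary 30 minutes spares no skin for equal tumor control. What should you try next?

Model answer. The schedule is inherited by a reworked material whose size lies where kidney filtration falls steeply. In that range, losing the smallest members of a population can greatly prolong circulation, while a measurement dominated by the largest barely moves.

Here, processing probably removes the smallest particles, and DLS, which weights by diameter to the sixth power, can miss a shift of 1–2 nm. The skin's vessels may therefore still be full of sensitizer at 30 minutes, and a useful formulation could be rejected for bad timing.

The three matching tests do not establish matching pharmacokinetics. Size parent and derivative together by Taylor dispersion analysis with ICP-MS detection. Whatever that shows, inject each at the treatment dose and sample at 30 minutes, 1, 4 and 24 hours and 7 days, with at least three mice per point. Quantify both metals in blood, tumor, skin, kidney, liver and spleen. Then repeat the dose reduction at a time when blood and skin levels have fallen and tumor content remains high.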